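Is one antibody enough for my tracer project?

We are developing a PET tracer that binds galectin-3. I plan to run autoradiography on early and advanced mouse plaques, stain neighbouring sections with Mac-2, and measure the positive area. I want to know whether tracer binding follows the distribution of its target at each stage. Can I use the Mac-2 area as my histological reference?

The usual approach is to stain for Mac-2 alone, and its flaw appears when the stained area is read as total macrophage content. Many CD68-positive plaque cells lack Mac-2, including most of those in advanced mouse lesions. Anyone comparing macrophage content between stages should therefore co-stain for CD68, and give CD68 content separately from the share of those cells that carry Mac-2.

Your tracer, though, binds galectin-3, and Mac-2 is galectin-3. The protein itself is what you want to measure. A cell without it ought to be negative in your reference image, whatever kind of cell it is and whatever the reason for the absence. Counting it through CD68 would not improve your map of the target.

So yes, use the single stain. Include a matched IgG control, keep staining and imaging conditions the same across stages, and compare corresponding regions with the autoradiographs. Call the measurement Mac-2-positive area, keep your conclusions to galectin-3 and tracer binding, and go ahead as planned.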